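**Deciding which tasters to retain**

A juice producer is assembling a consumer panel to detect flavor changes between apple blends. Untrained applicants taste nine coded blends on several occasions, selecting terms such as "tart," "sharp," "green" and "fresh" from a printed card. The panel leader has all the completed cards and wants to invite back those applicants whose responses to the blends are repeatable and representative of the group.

Judge applicants by which blends they separate. A taster who says "sharp" wherever others say "tart" may follow every change in the juice and still correlate poorly with the group's word profile. Screening on that correlation would discard a useful taster. Centering each term on its mean does not rescue them, because their response stays under another term.

For each applicant, tabulate the proportion p of tastings on which each blend received each term. Calculate d(a,b) = √Σ(pₐ − pᵦ)², summing over terms, for the 36 pairs of different blends. Divide by that applicant's largest distance. Then correlate their distances with the average distances of all the other applicants.

Next, split each applicant's tastings of every blend randomly in half and correlate the two resulting sets of distances. Reliability is approximately 2r/(1+r). Retain people with both good reliability and good agreement. Low reliability suggests noise, whereas reliable disagreement suggests a different way of grouping the blends.

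One unusual blend can make everyone appear to agree, so repeat the calculation without it. Evidence for this approach is limited, and borderline decisions should be checked with direct ratings of difference.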